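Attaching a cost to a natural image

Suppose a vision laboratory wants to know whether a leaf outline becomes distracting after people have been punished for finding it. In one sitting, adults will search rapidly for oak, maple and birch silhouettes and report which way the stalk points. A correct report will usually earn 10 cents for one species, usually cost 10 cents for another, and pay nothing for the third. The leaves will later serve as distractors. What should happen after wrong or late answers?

Most designers would first fine misses heavily, to keep people looking for the costly leaf. Once missing costs more than finding, however, attention saves money. The task then rewards what it was built to punish.

Leave misses free, with a beep for errors and "Too Slow" for timeouts. Confirm that a correct response to the costly leaf has an expected payoff below zero. Always present the species with the fewest correct responses so far, breaking ties randomly, and use the unpaid species as the distractor baseline.

In one-session speeded color search with 10-cent stakes and this feedback, people average about two-thirds correct on the losing color, although they slip late. That figure is not established for outlines, and people who abandoned a leaf would seldom experience its cost.

Pilot the whole training, therefore. Plot accuracy and timeouts by species, block and person, then ask which leaf lost money and whether anyone skipped it deliberately. If responding collapses, try smaller stakes or shorter training first. If neither behavior nor answers show learning, strengthen training. If either does and responding continues, run the experiment with matched counts.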